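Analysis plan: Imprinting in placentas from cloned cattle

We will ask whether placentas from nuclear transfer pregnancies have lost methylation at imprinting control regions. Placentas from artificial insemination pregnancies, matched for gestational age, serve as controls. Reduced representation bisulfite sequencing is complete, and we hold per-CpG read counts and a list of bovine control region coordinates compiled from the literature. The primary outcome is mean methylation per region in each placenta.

Before scoring any region or declaring it uncovered, we will graph all sequenced CpGs within its listed intervals, between them and 1–2 kb outward. Literature coordinates may fragment or shorten the true region, leaving most of its informative sites outside a simple overlap. We will join or lengthen intervals only through consecutive CpGs that are near 50% in controls and sharply reduced across affected placentas. Blanket padding will be avoided because it admits nonimprinted DNA. Final coordinates will apply to every animal, with original scores reported alongside and important changes checked in independent placentas.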